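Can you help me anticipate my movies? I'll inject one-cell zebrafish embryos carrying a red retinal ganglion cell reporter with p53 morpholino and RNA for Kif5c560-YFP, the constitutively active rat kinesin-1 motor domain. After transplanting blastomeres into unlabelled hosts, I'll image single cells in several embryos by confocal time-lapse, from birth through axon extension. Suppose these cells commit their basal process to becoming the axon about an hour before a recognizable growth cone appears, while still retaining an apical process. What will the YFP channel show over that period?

I start from what this fragment does. Without its inhibitory tail, it walks towards microtubule plus ends and collects at the tips of processes whose tracks it favours, so it reports axonal character before the shape becomes obvious.

Could a rat motor miss that character in fish? It would need to lose its track preference almost entirely, yet both the kinesin-1 motor domain and tubulin are highly conserved across vertebrates. I think that is unlikely. Expression level is a more practical concern, because excess motor can fill the cell and hinder outgrowth, while injected RNA declines with time. These neurons are born early on the second day, though, when useful signal should remain, and I can follow moderately bright cells that extend normal axons.

I also wonder whether the signal will hop between processes, as it does in cultured neurons before polarisation. Here the basal process meets a strong directional cue, laminin at the retinal basal lamina, and the cell has already committed during the hour in question. Sustained switching is therefore unlikely, and the retained apical process need not compete for the motor.

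I expect YFP to be fairly diffuse or concentrated in the cell body early on, then to accumulate in the basal process and at its tip around commitment, roughly an hour before a recognisable growth cone. Its intensity may fluctuate, but the apical process should show little or no sustained accumulation. The bright basal spot should then persist in the growth cone and advance with the extending axon.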